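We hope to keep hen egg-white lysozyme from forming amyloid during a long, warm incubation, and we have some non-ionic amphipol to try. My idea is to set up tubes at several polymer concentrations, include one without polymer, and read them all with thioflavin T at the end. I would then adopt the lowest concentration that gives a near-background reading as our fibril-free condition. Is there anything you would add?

Add negative-stain electron microscopy of your chosen tube and the polymer-free control, searching several fields of each. With Aβ42 monomer at pH 9.0, an eightfold mass excess of this amphipol leaves fluorescence low even though fibrils are plentiful. Lysozyme may or may not behave that way, so check it directly.

Even for Aβ42, it is unclear whether the polymer hinders the dye or reduces fibril mass. You should therefore measure aggregated protein without dye before describing your series as partial inhibition. Adopt a concentration only if its grids lack fibrils while the control's show them.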